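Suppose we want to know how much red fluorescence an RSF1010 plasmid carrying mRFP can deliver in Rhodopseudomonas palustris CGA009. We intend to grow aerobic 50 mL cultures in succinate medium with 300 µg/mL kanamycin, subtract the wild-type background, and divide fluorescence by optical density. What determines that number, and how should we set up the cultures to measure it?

Fluorescence comes from cells that express mRFP, whereas optical density counts all cells. The normalized signal is therefore proportional to f × b, where f is the fluorescent fraction and b is the mean brightness of those cells.

Plasmid loss lowers f, and growth in antibiotic does not reveal it. Let R equal marker copies divided by chromosomal dxs copies. If every chromosome were accompanied by a plasmid, R would be at least one. With kanamycin, this construct falls below one while the culture keeps growing. The planned measurement would therefore understate what it can deliver.

With a gentamicin marker and 300 µg/mL gentamicin sulfate, R reaches several to tens and the signal rises severalfold. A high R does not force f to one, however, and about half the cells stay dark. Flow cytometry measures that fraction.

To obtain R, run qPCR on total DNA from three independent transformants at harvest, alongside wild type and same-marker pBBR1-mRFP. Build the gentamicin version, and report its fluorescence together with R and f.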